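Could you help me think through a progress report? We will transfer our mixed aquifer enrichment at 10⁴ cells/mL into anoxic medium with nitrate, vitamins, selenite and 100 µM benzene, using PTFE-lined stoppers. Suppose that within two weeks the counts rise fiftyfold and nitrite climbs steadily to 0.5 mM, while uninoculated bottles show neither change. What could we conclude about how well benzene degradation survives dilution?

Both of your readouts add up the work of everything alive in the bottle. When other processes feed a total, it flatters the process you named it after, and a blank lacking those processes cannot warn you. Cell biologists face this when they pellet a viral shell protein to score non-infectious particles. A mutant that builds none can still give a strong band, probably because protein on membrane scraps sediments too.

For you, the extra contribution would come from bacteria that respire nitrate without touching benzene, and your uninoculated bottles contain none of them. Stoichiometry would suggest that a third to a half of the benzene was gone, and you might declare the degraders recovered while they were still idle.

You could conclude only that nitrate reducers had grown, probably with little or no benzene consumed. Heavily diluted enrichments can produce that much nitrite beforehand, apparently on vitamins and perhaps other additives, and benzene use comes with a slower rise afterwards. Before claiming recovery, show benzene loss by gas chromatography in several bottles. Also inoculate benzene-free and vitamin-free bottles. Similar nitrite without benzene would point to other electron donors, and less without vitamins would be consistent with their being among them.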